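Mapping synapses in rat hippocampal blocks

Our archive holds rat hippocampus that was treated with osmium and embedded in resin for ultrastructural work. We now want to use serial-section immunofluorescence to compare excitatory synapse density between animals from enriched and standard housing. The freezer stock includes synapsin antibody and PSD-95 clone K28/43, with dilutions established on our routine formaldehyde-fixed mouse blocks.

Fluorescent puncta form wherever an antibody sticks to the section, and everything the tissue has undergone affects where it sticks. One clone can fail outright while others from the same immunization work. K28/43 is good in routine mouse and surgical human cortex, but gives dense nonspecific label after osmium. Limited evidence indicates that it also goes nearly blank in autopsy cortex, where K28/77, K28/74 and K28/37 work.

1. Obtain K28/38, K28/74, K28/86 and K28/91, because these siblings tolerate osmium. They remain candidates until checked on our rat blocks.

2. If they disappoint, request further siblings, including archived ones, before modifying the protocol. Removing resin harms ultrastructure, and gentler fixation of new tissue can cost us other targets.

3. If candidates run into dozens, narrow the field on cells to save effort. Transfect roughly half of a COS-1 culture with PSD-95 and a marker, wait three days, then pellet, fix and embed it as the blocks were, including osmium. Stain 400 nm sections in 96-well plates. Grade selectivity for marked cells from 0 to 4 and advance grades of 2 or higher. Expect somewhat over half of these to work on brain, and a few usable clones to be missed.

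4. Always titrate on serial 70 nm sections from several of the archived animals. This matters most, because neither cells nor blots share their history. Add synapsin and an independent PSD-95 antibody. Genuine puncta usually occupy at least two sections, face presynaptic label and stay clear of nuclei and inhibitory synapses. Mask lipofuscin, which fluoresces by itself.

5. Using the reference marker to define synapses, calculate detected synapses per volume and detected synapses divided by all of the candidate's puncta. Rank on both, since indiscriminate staining can score well on the first alone.

6. Use one clone for both housing groups, and reproduce any lower density with a second before attributing it to housing.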